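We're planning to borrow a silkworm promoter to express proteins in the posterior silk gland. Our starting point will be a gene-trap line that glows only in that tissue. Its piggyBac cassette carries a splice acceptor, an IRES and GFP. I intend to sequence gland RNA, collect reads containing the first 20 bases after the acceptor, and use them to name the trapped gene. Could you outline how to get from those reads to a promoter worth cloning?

Searching just after the designed acceptor is the usual approach, but it finds only transcripts that retain that stretch. An IRES trap can glow while host exons splice to a cryptic acceptor near the reporter, removing the IRES and your search sequence. The evidence is limited and comes from mosquitoes, so treat this as a precaution for silkworms.

1. Choose a tag of at least 14 bases at the start of the GFP coding sequence, and confirm that it is absent from the silkworm genome. Either splice form would contain it.
2. Search both orientations, and follow each matching read upstream until it leaves the cassette.
3. Trim the cassette bases and map at least 15 host bases.
4. Run your original search separately, since short reads cannot span the IRES.
5. Compare the junctions with host splice donors, allowing for an insertion within an exon.
6. Run RT-PCR from the candidate exon into GFP, with a control lacking reverse transcriptase, and sequence every product.

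Confirm the insertion's position and orientation by genomic flanking PCR, then clone candidate promoter fragments from upstream of that gene's transcription start.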